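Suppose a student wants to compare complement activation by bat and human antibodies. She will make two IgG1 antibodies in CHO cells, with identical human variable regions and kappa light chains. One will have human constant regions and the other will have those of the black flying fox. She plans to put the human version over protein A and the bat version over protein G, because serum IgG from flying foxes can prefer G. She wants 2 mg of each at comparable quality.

**1. Does the bat antibody need its own resin?**

No. This recombinant IgG1 purifies on protein A as well as protein G, so the serum preference excludes a good option. Either product shows reduced chains near 50 and 25 kDa and runs like human IgG1 on size exclusion. In ELISA, the protein A preparation binds antigen at least as strongly.

**2. Why do both resins work?**

Most likely it is because the bat Fc shares most of the human IgG1 residues that contact them. I would abandon that explanation if replacing those shared residues left a properly folded Fc binding just as well.

**3. How should she proceed, and what would justify switching?**

She should load each clarified supernatant onto its own protein A column, below capacity, then wash, elute at pH 3.0 and neutralise. Equal quality is no promise of equal recovery, so she should examine the flow-through for heavy chain. Substantial antibody that escapes protein A but is caught by protein G would justify a switch. Short of that, she should use protein A for both.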